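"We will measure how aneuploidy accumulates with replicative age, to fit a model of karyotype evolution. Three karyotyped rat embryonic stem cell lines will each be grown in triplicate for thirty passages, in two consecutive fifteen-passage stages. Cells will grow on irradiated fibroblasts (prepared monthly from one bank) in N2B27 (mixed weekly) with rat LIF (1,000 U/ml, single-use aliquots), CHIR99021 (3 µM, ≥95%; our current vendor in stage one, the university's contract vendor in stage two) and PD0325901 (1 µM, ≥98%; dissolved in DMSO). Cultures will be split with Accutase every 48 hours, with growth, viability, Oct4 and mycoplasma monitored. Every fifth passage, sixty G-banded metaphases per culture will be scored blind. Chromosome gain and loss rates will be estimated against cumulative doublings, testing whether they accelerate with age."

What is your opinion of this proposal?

An abnormal karyotype enters this dataset only if a cell missegregates a chromosome, survives, competes through repeated splits and reaches metaphase. I therefore want to know whether anything besides age changes those steps over thirty passages.

Irradiated feeders carry damaged chromosomes, but they rarely reach metaphase, and monthly preparations from one bank should not create a sustained trend. Weekly medium and single-use LIF aliquots limit degradation. Accutase could favour certain clones, but the splitting routine stays constant, and cumulative doublings account for differing growth. Spreading can lose chromosomes artificially, although that should give a similar background throughout. Sixty metaphases will miss rare variants, but nine cultures should reveal substantial accumulation.

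The CHIR99021 is different because its supplier changes once, in every culture, exactly when the cells become older. This compound inhibits GSK3, which influences spindle behaviour and chromosome segregation as well as Wnt signalling. Rat embryonic stem cells are particularly sensitive to its effective dose, with excess encouraging differentiation. Two products labelled at least 95% pure can differ in active content, salt form and biologically active impurities. A nominal 3 µM could therefore alter both how often aneuploid cells arise and how well they persist. PD0325901 also affects these cells, but no comparable switch is planned for it.

The two products may well behave identically, yet this design could not establish that. A higher error rate after passage fifteen would bend the accumulation curve upwards, which is exactly the acceleration being tested. All three lines would share the change, so their agreement would offer false reassurance, and the model could scarcely separate supplier from age. Normal growth, viability and Oct4 would not exclude a modest shift in segregation errors.

I would make one change before starting: reserve a single lot of CHIR99021 from one vendor, stored as frozen aliquots, for all thirty passages. I am confident that the planned switch risks making any acceleration uninterpretable, and that this inexpensive change removes that ambiguity.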